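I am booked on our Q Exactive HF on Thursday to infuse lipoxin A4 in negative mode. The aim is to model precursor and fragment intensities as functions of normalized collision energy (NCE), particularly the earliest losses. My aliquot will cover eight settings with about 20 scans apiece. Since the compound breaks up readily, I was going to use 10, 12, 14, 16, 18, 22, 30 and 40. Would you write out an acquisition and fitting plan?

What stands out is that five of your eight settings lie at or below NCE 18. On an HF, mediator breakdown curves are often flat over that range, and fragility does not guarantee an exception. You could end up with effectively four energies, too few for a four-parameter curve.

1. Begin with replicates at 10, 18 and 20. The boundary near 18 rests on one instrument and its cause is unknown, so confirm it on Thursday. Agreement between 10 and 18 within scan scatter means nothing belongs between them. A real difference means you should add lower points. Agreement at all three means the edge is higher.

2. Assuming the edge is near 18, complete the series with 22, 24, 27, 32 and 40. This leaves one point inside the plateau and puts your closest spacing where the spectrum starts changing.

3. Pull out the precursor and each fragment with a 5 ppm tolerance, and divide by the summed intensity of the same scan.

4. Set aside NCE 10 and fit each ion to a shifted log-normal:

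   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

   E is NCE, s scales the height, δ is the shift, and μ and σ govern position and width. Use bounded Levenberg-Marquardt least squares, holding σ and E+δ positive. Launch it from a grid of starting values and retain the result with the lowest Akaike information criterion.

5. Graph the residuals by energy, watching both ends for runs of the same sign. Dense Orbitrap series generally stay within 0.1 in relative intensity, although small residuals prove less with only seven energies.

6. Use the curves only above the edge. If a fragment already outweighs the precursor at 10, list their crossover as unresolved. Should you later need one setting for several fragments, take the maximum of the product of their curves within the trusted range.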